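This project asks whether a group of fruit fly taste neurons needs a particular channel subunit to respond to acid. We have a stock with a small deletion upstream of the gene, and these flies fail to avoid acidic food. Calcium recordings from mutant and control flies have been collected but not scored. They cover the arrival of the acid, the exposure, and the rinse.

A quick comparison could wrongly label any surviving signal as independent of the subunit. An upstream deletion can disrupt avoidance while leaving some gene function in these neurons. We will therefore also image a confirmed null carrying the same sensor and base claims of requirement on it. Onset, sustained, and rinse responses will each be scored as (response − baseline)/baseline, since pooling could hide the loss of one. We will also check whether the null weakens sensor expression. If so, we will lengthen exposures and record controls at matching settings.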